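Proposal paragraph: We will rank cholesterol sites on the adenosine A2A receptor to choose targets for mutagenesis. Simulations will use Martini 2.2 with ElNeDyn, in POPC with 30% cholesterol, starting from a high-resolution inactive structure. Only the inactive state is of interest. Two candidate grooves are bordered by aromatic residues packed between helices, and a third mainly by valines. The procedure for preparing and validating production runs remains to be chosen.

Review: Many readers will object that an elastic network prevents activation, but you are asking only about the inactive state.

My concern is that the ranking rests on fine surface detail, whereas the model preserves the underlying fold. Details left free can rearrange while the fold passes every test, and they needn't affect all sites equally.

In monoamine transporters, this force field lets an inward tyrosine turn out into the lipid, considerably altering cholesterol binding under a normal backbone RMSD. For your receptor that is only a suspicion. Still, a displaced aromatic could demote either of the first two grooves, or promote it through false contacts, and send you to mutate the wrong one.

Please specify that groove-lining side chains will be compared with the atomistic structure before any ranking. List the bulky residues in and beside each groove, and track their orientations through a pilot of a few microseconds. Where one remains exposed although experimental structures and atomistic runs keep it tucked in, apply an internal distance or dihedral restraint. Restart from the reference and retain it throughout production, leaving stable or naturally mobile residues alone. Report occupancies with and without it; distant sites should barely change.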